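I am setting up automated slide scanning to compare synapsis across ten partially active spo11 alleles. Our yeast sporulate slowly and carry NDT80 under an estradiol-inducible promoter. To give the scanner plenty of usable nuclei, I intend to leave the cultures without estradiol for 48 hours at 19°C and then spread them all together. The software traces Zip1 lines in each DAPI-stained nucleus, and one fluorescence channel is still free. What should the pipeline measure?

A nucleus with weak Spo11 can go on gaining synapsis while it is held in prophase. Withholding estradiol imposes essentially the same block as deleting NDT80, so expect some poor alleles to look healthy while others barely improve. Neither precise tracing nor a shared harvest time will recover their normal order.

1. Put the alleles into isogenic homozygous diploids with native NDT80. This change matters most.
2. Keep them at 19°C, and use pilot time courses to collect each when Red1 staining and synapsis peak.
3. Assign your spare channel to Red1. Have the scanner continue until it finds at least 100 positive nuclei per sample.
4. Label zero or one Zip1 trace as unsynapsed, two or more as partial, and traces throughout as full.
5. Export (partial + full) / Red1-positive nuclei and full / (partial + full).
6. Verify the order at adjacent times and against physical crossover measurements from the same unarrested cultures.

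The size of the bias with your promoter is uncertain. Scanning held cultures beside the native NDT80 strains would measure it.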